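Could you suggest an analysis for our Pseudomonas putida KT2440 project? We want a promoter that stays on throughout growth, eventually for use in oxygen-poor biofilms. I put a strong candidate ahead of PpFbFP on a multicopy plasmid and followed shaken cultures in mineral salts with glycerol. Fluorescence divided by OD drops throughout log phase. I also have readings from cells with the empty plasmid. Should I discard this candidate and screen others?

Your readings arise from a balance. Cells make reporter, the reporter lights up on binding flavin mononucleotide, and degradation and growth remove or dilute it. The promoter controls only the first of these. In E. coli on minimal medium, especially glycerol, abundant PpFbFP or EcFbFP can lose signal per biomass while the promoter holds steady. Degradation contributes, and a lagging flavin supply is suspected. That evidence covers one strain and one strong promoter over about a doubling, so whether it extends to P. putida is something to test. Keep your candidate meanwhile.

First, replace PpFbFP with iLOV in one construct and GFP in another, leaving the promoter, backbone and host alone. This comparison decides the question. Grow all three in your glycerol medium with enough air for GFP to mature. If the promoter is inducible, include several doses.

Second, read the flavin proteins at 450 nm excitation and 495 nm emission. Define c as fluorescence/OD minus the empty-plasmid ratio. Take care here, as iLOV has only about an eighth of EGFP's brightness.

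Third, find each culture's straight stretch of ln(OD) against time and take its slope, μ. Slower growth with PpFbFP reveals burden, although normal growth does not clear a reporter.

Fourth, fit the slope s of ln(c) over that stretch. Net fluorescence production per biomass equals c(μ + s). Zero slope means steady state, −μ means no net production, and anything steeper requires loss beyond dilution.

Reject the candidate only if GFP declines too. If the reporters disagree, run Westerns on equal biomass from three log-phase times. Weakening bands suggest degradation or reduced synthesis, while constant bands suggest protein lacking flavin.

Take iLOV forward if it follows GFP. It fluoresces without oxygen, but compare it with mRNA before trusting its numbers in your biofilms.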